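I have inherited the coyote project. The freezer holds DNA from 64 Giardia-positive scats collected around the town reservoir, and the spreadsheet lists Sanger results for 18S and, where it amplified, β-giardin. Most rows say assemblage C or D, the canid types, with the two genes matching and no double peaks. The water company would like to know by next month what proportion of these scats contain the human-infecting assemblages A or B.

I could count the matching rows as negative, but what do they establish? They show that C or D is there. Each PCR can favour one member of a mixture, and both of these often miss B, so a scat holding D and B could give exactly these results. Single peaks don't help, because a template that barely amplified leaves no visible peak. For now, those rows are undetermined.

First, I'll confirm that our 18S fragment spans the positions that separate the assemblages, including the 5′ ones for F. Then I'll complete β-giardin and run glutamate dehydrogenase (GDH) on every extract, including the matching rows. That is the work most likely to change my answer. GDH may fail on most extracts, but it can uncover B where the others don't. Assemblage-specific PCRs would be a sensible backup.

Next, I'll record every assemblage from any locus. D, D and B means a probable mixture, with no voting. Contamination or recombination could also explain it, so I'll repeat anything unexpected.

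Each scat then gets a label. A reliable A or B anywhere earns "yes". It gets "no", meaning none detected, only if assays able to reveal both in mixtures have worked. The rest remain "undetermined", including a matching pair with a failed GDH and no backup.

Will our primers behave this way in coyote material? The evidence is limited and comes from pets, so I need to check. For each assay and assemblage, I'll divide the scats that assay detected by those any assay detected, keeping other host species out of the calculation. That flatters sensitivity, because anything missed by every assay goes uncounted, so I'll also run known DNA mixtures.

The company will get the "yes" count divided by 64, labelled as a minimum, beside the number undetermined. I won't borrow a correction factor, and I'll explain that finding A or B doesn't demonstrate transmission to people.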